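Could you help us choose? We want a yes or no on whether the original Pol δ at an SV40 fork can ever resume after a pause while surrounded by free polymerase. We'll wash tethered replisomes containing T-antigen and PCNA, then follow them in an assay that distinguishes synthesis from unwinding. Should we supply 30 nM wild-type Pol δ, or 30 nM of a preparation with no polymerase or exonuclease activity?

The usual fear is mistaking helicase movement for a restart, but your assay tells those apart. More interesting is that one option puts a disabled protein among partners that it can still bind, and such proteins can change the behaviour of the whole complex. Dead Pol δ may stabilize T-antigen and lengthen runs, which confuses anyone using run length to measure exchange.

That may well happen at your forks. To mislead you, though, it would have to affect the evidence you rely on, and you are asking only whether the original enzyme ever resumes. However much the mutant steadies the helicase, it cannot make DNA. With wild-type enzyme in solution, a restart could belong to either the resident or a newcomer.

Use the inactive preparation. Define a pause as at least three seconds below one tenth of the mean rate, and look for synthesis afterwards. Clear restarts mean that the original polymerase stayed, and that your answer is yes.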